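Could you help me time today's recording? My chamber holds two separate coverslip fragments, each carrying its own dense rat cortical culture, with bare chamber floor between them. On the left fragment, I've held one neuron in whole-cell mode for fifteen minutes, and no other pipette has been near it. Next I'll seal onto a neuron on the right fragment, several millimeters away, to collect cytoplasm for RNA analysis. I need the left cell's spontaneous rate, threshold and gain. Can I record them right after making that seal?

Yes, you can. Timing becomes a concern when a pipette approaches and seals onto a neuron close to the recorded cell in the same connected network. That mechanical stimulus starts a calcium wave, apparently carried by gap junctions, which leaves responding neighbors more excitable for minutes, even with bath solution in the pipette and no change in input resistance. In that arrangement you would postpone all measurements, even cell-attached ones, for five to ten minutes, preferably ten.

Your two cells sit on separate fragments, so the wave has no cellular path between them. The left cell has also had enough time since its own seal. Follow your normal routine.

1. Check the left cell's resting potential, access resistance and bridge balance against your usual acceptance limits.
2. Lower the collection pipette directly over the right fragment, using just enough pressure to keep it clean. Release the pressure and seal.
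3. Begin recording the left cell's spontaneous activity immediately, with no injected current. Use your standard window, such as two minutes, and divide the spike count by that duration. Doing this first keeps the current steps from influencing the rate.
4. Apply your usual step series from a consistent starting voltage. For example, give 500 ms pulses in 20 pA increments, several seconds apart, until you have covered the rising part of the firing curve.
5. Read threshold from the first spike at the smallest effective current, using the same criterion as for your other cells, such as the voltage where the upstroke reaches 20 mV/ms.
6. Plot firing rate against current, and take the slope of the approximately linear portion as the gain.
7. Recheck access resistance and finish collecting the cytoplasm.

An extra pause would only age a good whole-cell recording.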